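A quick analysis of trained mice choosing left or right suggests that they repeat their mistakes. Yet attentive mice tend to switch after an error. Spells of inattention, spent choosing one side, supply so many errors that they reverse the overall estimate. A pooled figure can thus misdescribe the very process of interest.

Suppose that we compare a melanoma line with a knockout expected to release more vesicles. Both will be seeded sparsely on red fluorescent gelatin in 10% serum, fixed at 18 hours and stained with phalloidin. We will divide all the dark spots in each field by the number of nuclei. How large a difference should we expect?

Spots, like errors, can arise in two ways, and the commoner kind governs the total. Degradation beneath cells corresponds to the inattentive spells, and degradation farther off to the behaviour being sought, although here we expect dilution rather than reversal.

Imagine 90 underlying and 10 distant spots. If only the distant ones triple, the total rises from 100 to 120, and a threefold effect passes for a trivial one.

Distant degradation, probably caused by protease carried on vesicles, can indeed change much more than local degradation. Mouse states must be inferred, but spots can be sorted directly with an actin mask. Divide inside spots by degrading cells and outside spots by cell-free area, keeping density equal. Then track both lines on the same gelatin. If the knockout has more distant spots but is no faster, extra travel is an unlikely explanation.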